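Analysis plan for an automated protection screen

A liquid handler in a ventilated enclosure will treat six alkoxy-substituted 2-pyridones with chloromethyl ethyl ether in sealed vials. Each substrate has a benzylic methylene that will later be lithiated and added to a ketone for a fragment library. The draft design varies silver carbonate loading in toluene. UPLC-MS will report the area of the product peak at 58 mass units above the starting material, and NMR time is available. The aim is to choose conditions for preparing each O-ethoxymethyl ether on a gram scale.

Conditions will be ranked by yield of confirmed O-ether. Ranking by product mass and peak purity could select the worst vial, because the N-isomer has the same mass and silver carbonate can produce it exclusively with this electrophile. The oxygen preference familiar from ordinary alkyl halides cannot be assumed.

1. The design will be widened so that the lead condition is silver-free. Each pyridone, at 0.3 M in dry DMF, will receive DIPEA (2 equivalents) followed by the chloroether (3 equivalents), handled as a volatile carcinogen. Vials will be stirred for 3 hours at room temperature. DIPEA in dichloromethane and one silver condition will serve as comparators, both being expected to favour nitrogen.
2. Reactions will be quenched with water and extracted with ethyl acetate. Crude NMR spectra will be recorded with an internal standard.
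3. Products from each substrate will be separated on silica, starting at 9:1 hexanes/ethyl acetate.
4. Assignments will rest on the protecting group's linking carbon, since either isomer can show a proton singlet near 5.7 ppm. A shift near 91 ppm indicates oxygen, and 71–78 ppm indicates nitrogen. HMBC correlations to both carbons adjoining nitrogen will confirm N-attachment. A lone peak from a silver vial will be logged as probably N-alkylated until assigned.
5. Retention times and crude signals will then be matched to isomers. The O fraction will be calculated as O/(O + N) from resolved NMR integrals per proton. Where it is low, solvent polarity will be varied first.
6. Each selected ether will be tested with LDA (1.2 equivalents, THF, −78 °C, 90 minutes), followed by ketone for 5 hours. Only adduct formation will count as success, because an N-isomer can turn purple without adding.

Evidence for the selectivity trend is slim, and N-protection may not prevent addition in every ring system. Attachment site and reactivity will therefore be verified for each substrate before scale-up.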